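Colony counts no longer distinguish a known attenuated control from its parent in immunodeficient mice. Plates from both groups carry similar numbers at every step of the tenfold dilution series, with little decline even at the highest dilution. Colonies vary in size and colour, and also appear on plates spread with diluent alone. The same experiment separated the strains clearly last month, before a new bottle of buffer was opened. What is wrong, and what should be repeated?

Your diluent is contaminated, almost certainly from the new bottle of buffer. Each dilution tube adds about the same number of contaminants, so counts stop falling and the strains look alike. The mixed colonies on diluent-only plates fit this.

To confirm, spread 100 µl of the suspect buffer and of a known sterile batch using fresh tips and spreaders, and incubate them alongside an unopened plate. Growth from the suspect buffer alone settles it. If both buffers give colonies, check the tubes, tips and spreaders, and if the unopened plate grows, replace the agar batch.

Discard these counts rather than subtracting the background. Replate from retained tissue or homogenate that never touched the buffer, bearing in mind that storage reduces viability and that you should only compare samples stored alike. If the homogenates were made in that buffer, selective agar may rescue them, provided both strains grow equally well on it and you verify colony identity.

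Check whether the buffer was also used to prepare the inocula. If so, tell the animal unit and repeat the infection, because immunodeficient mice may have been co-infected. Otherwise, new animals are needed only if no usable material remains.

Next time, use single-use buffer aliquots, test each batch beforehand, and include a diluent-only plate in every run.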